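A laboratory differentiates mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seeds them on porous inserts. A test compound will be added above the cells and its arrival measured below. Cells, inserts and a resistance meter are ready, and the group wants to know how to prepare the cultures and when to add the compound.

Coat with collagen IV/fibronectin, change the retinoic acid medium daily, and assay once electrical resistance plateaus, around days 5–10.

The reason follows from how compound arrives: total flux = flux through cells + leak between them. Only when the leak is small does the total reflect the compound's own transport. These mouse cells seal over about a week, reaching roughly 350–400 Ω·cm², so the 48-hour schedule of many human stem-cell models inflates permeability. Laminin-511 coating can halve the resistance. Evidence comes from one line, so confirm your plateau with daily readings.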